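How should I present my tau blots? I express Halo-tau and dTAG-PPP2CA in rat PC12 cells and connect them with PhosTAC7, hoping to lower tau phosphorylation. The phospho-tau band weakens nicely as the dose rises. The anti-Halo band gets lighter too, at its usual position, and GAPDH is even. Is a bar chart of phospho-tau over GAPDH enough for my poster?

Your anti-Halo band is fading too, so that chart could simply show tau disappearing. Chloroalkane bridges can deplete Halo fusions without dephosphorylating them. Plot phospho-tau over total tau, and total tau over GAPDH. Repeat with matched expression of inactive PPP2CA H118Q and of dTAG alone. Real dephosphorylation requires compound plus active enzyme, whereas fading everywhere indicates depletion. If you find only depletion, try bromoTAG-tau with the non-covalent bridge BDPIC before changing enzymes. That swap works for TFEB, but you would need the same controls to establish it for tau.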